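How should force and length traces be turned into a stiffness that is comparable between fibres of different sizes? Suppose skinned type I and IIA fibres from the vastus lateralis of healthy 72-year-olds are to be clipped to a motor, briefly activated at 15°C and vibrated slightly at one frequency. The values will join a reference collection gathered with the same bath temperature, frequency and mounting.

Start with a fibre of length L and cross-sectional area A. The motor imposes a sinusoidal displacement of amplitude ΔL, so the strain amplitude is ΔL/L. For small movements, force oscillates at the same frequency, with amplitude ΔF and phase shift φ.

A thicker fibre has more myofibrils pulling in parallel, so divide force by area to obtain the stress amplitude, ΔF/A. Stress divided by strain then removes both dimensions:

|Y| = (ΔF/A)/(ΔL/L).

The part in phase with length, |Y| cos φ, is the elastic modulus. The part a quarter-cycle ahead, |Y| sin φ, is the viscous modulus.

This derivation assumes that the fibre stays stable during the recording. That becomes a concern at 37°C, where human IIA fibres can deteriorate under some protocols and a procedure with glutaraldehyde-fixed ends and a cool first activation is the default. These fibres contract only at 15°C, and the reference values apply to that temperature too, so warm deterioration plays no part.

Mount and activate them as usual, and report both moduli for each fibre type.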